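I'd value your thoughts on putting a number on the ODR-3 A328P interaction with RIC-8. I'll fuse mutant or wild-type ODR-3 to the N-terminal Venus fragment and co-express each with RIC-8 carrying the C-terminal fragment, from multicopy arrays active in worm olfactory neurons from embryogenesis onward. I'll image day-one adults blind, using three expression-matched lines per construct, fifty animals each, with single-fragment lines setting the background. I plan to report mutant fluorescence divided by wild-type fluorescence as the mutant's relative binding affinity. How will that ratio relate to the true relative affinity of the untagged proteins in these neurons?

If I imagine this giving the wrong number with every control looking fine, I end up at the step between binding and fluorescence. Affinity describes a reversible equilibrium, but once the Venus fragments fold together, the pair is effectively locked. The signal then reflects how many pairs have been captured and have escaped degradation. A mutant that dissociates much faster can rebind repeatedly until it too is trapped.

How much would that matter here? Complementation and maturation take roughly minutes to hours, whereas these neurons have about three days to accumulate product. Multicopy expression in a small cell also makes encounters frequent. Both constructs could therefore convert much of the limiting partner into fluorescent complex, so that even a tenfold weaker binder might look nearly normal. For proportionality, I would need capture to remain far from saturation and to track reversible occupancy, which these conditions make unlikely.

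I also have to consider fragment assembly through chance encounters, which adds signal without specific binding. Single-fragment lines cannot measure this, because neither half fluoresces alone. Matching expression and scoring fifty animals blind would make the ratio precise while leaving both biases intact.

I would expect the ratio to be compressed towards one, overstating the mutant's affinity if its binding is weakened, and it cannot be converted into a relative affinity. A value near one would not establish normal binding, while a clear reduction would support impaired association only qualitatively. I would report it as relative BiFC signal and add an expression-matched, similarly localised non-binding partner carrying the complementary fragment. Brief, inducible, single-copy expression would improve discrimination. For a number, I would use a reversible measurement, such as FLIM-FRET across measured expression levels for apparent affinity in neurons, or titration of purified proteins in a defined nucleotide state for a dissociation constant.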